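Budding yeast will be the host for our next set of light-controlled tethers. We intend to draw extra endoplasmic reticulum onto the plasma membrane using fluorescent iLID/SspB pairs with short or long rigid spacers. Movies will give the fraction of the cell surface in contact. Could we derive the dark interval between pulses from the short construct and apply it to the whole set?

A borrowed interval risks counting leftover contacts as a fresh response. In human U2OS cells, longer rigid spacers make larger contacts that disperse more slowly and less completely during recording, despite an identical switch. That pattern is not established in yeast, but it would make your second pulse start from an elevated baseline.

Write contact area fraction as a persistent part, P, plus a part lost at rate k:

A(t) = P + (A_peak − P)exp(−kt).

Subtract the baseline A₀ and divide by the induced rise. The share remaining becomes

R + (1 − R)exp(−kt), where R = (P − A₀)/(A_peak − A₀).

Equal recovery thus requires both R and the half-time, ln2/k, to agree.

To obtain them, note each cell's starting membrane fluorescence and give the shortest and longest tethers the same pulse. Image with non-activating light for at least five of the slower half-times, then fit with P free. Compare all cells, followed by cells of similar brightness.

Share the interval if both comparisons agree. Control expression if matching erases a difference. Otherwise, calibrate separate intervals and pulse again only once baseline returns.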